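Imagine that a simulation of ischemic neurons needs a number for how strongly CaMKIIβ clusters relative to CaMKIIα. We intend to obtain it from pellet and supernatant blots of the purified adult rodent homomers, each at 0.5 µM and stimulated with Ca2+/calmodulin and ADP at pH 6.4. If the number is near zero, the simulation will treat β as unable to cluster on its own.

For equally loaded fractions, the share of kinase pelleted is f = pellet/(pellet + supernatant). Subtracting the non-induced control gives the response, D = f(induced) − f(control), and the desired ratio is Q = D(β)/D(α).

Each D counts only material that the spin recovers, so Q depends on force. At 16,000 × g, D(α) is large and D(β) barely exceeds zero, which drives Q toward zero. At 100,000 × g, D(β) is clearly positive, though still below D(α). The low-speed ratio would therefore wrongly remove β clustering from the simulation.

To obtain Q, induce pre-cleared stocks for 5 min at room temperature. Prepare controls at pH 7.4 with 50 mM EGTA and without calcium, calmodulin or ADP. Spin both isoforms and their controls at 100,000 × g for 30 min at 4 °C, with a parallel set at 16,000 × g, and subtract only within one force.

Induction might also bring down some free holoenzyme, so Q measures relative pelleting and is not an exact count of clusters. Use the high-speed Q as a guide, and model β as clustering more weakly than α.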